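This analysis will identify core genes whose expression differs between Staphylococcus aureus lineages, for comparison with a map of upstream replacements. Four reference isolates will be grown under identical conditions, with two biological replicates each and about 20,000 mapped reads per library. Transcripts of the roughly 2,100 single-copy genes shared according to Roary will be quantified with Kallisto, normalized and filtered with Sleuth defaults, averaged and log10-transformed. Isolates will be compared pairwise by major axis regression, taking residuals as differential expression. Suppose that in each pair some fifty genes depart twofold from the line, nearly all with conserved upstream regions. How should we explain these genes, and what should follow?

Twenty thousand mapped reads spread over 2,100 genes give at most about ten reads per gene per library. Because a few abundant transcripts take a large share, the typical gene will have fewer. Sleuth's default filter requires only five reads in about half the samples, so many poorly measured genes will remain.

At ten reads per library, two replicates supply about twenty reads per isolate. Counting noise alone then gives the natural log of the ratio between isolates a standard deviation of roughly 0.32. A twofold difference, 0.69 on that scale, will arise by chance in about 3% of such genes, and in more than 10% of genes at five reads per library. If roughly a thousand genes pass the filter, dozens of twofold differences are expected even between identical strains, before adding variation between cultures. Regression residuals from averaged values take no account of this uncertainty.

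The fifty genes will therefore be read as compatible with noise. Some may truly differ, but the residuals cannot say which. Their conserved upstream regions will not be taken as evidence for trans-acting regulators or altered transcript stability, since chance outliers will have conserved upstream regions about as often as core genes in general. Nor will poor overlap with the replacement map show that replacements have no effect.

We will first plot residuals against read count and run the same regression between replicates of each isolate, allowing for the greater noise of unaveraged libraries. Outliers concentrated at low counts, with comparable scatter within isolates, would confirm the problem. We will then sequence to a few million mapped non-ribosomal reads per library, using at least three or four independent cultures per isolate harvested at matched growth phase, and test differences with Sleuth's variance model and false discovery rate control. Only genes passing that test will be compared with the upstream map and taken to RT-qPCR.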